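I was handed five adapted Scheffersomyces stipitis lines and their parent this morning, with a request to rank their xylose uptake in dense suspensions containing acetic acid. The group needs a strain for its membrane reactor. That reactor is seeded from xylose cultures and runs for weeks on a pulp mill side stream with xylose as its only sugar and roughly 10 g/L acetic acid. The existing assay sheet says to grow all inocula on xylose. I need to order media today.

Does that inoculum hide anything the group cares about? It could if the yeast were going into whole hydrolyzate. There, cells eat glucose first and have to turn on xylose metabolism while stressed by acid. An adapted line may be better at that changeover without being faster once induced, so glucose-grown and xylose-grown inocula can give different winners, and I would run both.

Here, though, the seed grows on xylose and the feed has no other sugar. There is no changeover at any point. Fully induced capacity is what I am being asked about, so the sheet is right and I will order for xylose precultures only.

My steps are as follows.

1. I will grow independent replicate cultures of all six strains in defined medium with 50 g/L xylose.
2. I will collect them at the same growth stage with sugar left, wash them in sugar-free buffer, and pitch straight away at OD 45.
3. I will use 70 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, keeping pH, fill volume and shaking alike. The flasks without acid will help me tell general speed from tolerance.
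4. I will follow xylose, dry weight and ethanol from time zero, and choose one endpoint at which all flasks still contain xylose.
5. I will work out q as the decrease in xylose in g/L divided by (hours × mean dry biomass in g/L), and note ethanol made per gram of xylose used.
6. I will express each q relative to the parent's at the same acid level, giving most weight to 10 g/L because it matches the feed.

Finally, I will try the best two in the actual side stream. I want rates per liter as well as per gram, since a line with fast cells might still grow badly there.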